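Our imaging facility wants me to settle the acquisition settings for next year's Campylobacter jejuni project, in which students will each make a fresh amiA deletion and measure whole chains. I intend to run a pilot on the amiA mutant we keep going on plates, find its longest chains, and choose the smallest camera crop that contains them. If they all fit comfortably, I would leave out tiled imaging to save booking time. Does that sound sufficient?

That pilot would set your frame too small. Newly isolated amiA mutants make very long chains, which are lost within about five plate passages even though sequencing shows no suppressor. This has been judged by eye, so there is no measured multiplier for enlarging your crop. Run the pilot on your least-passaged isolate, trying a rebuild if you have nothing early, and include the clumps. Give the facility both early and working-culture images, labelled by passage. Size the field from the early chains, and keep tiling in the booking for any that cross its edge.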